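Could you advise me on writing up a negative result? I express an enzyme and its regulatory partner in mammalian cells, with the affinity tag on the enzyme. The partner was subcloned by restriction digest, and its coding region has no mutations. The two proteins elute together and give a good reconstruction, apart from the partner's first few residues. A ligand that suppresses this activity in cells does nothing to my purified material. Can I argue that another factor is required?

First establish that your partner protein has its N-terminus. A few vector bases transferred ahead of the start codon can make a shortened form the major product. It may bind the enzyme and image well while no longer conveying inhibition, and sequencing only the coding region would miss the cause.

Read the plasmid from the promoter through the downstream junction, and look for early in-frame methionines. Multiply the number of residues preceding each by 0.11 kDa to predict the loss. Reclone without the inherited bases, using a Kozak element, the natural second residue and no N-terminal tag. Alongside it, make a deletion that begins at the internal methionine.

Run the old, new and deletion complexes in adjacent lanes of a gel that separates 1–2 kDa differences. Intact partner should give a single band above the deletion. Do not assume that the darkest band is correct, and settle ambiguity by N-terminal sequencing. Then titrate ligand against all three and the enzyme alone.

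This effect is thinly documented and many leaders cause no trouble, but pursue another factor only if verified intact protein remains unresponsive.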